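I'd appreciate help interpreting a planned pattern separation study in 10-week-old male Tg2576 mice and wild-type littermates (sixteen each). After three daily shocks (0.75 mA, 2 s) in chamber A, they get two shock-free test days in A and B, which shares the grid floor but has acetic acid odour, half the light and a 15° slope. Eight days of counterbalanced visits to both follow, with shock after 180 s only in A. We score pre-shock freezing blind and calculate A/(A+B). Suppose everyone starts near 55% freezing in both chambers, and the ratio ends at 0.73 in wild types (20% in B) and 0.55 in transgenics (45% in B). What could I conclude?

A low discrimination ratio could reflect poor fear learning or retention, so the first step is to recover freezing in A. For wild types, a ratio of 0.73 with 20% in B implies about 54% in A. For transgenics, 0.55 with 45% in B implies about 55%. Both groups therefore acquire similar fear, express it on the shock-free days and finish at the same level in A. A memory deficit large enough to explain the ratio should have reduced that freezing, and 55% leaves ample room to see a difference. The gap lies entirely in B.

Another possibility is that transgenics perceive the differences between chambers less well, particularly since some Tg2576 backgrounds carry retinal degeneration alleles. However, those alleles segregate independently of the transgene among littermates, and odour and slope provide strong nonvisual cues. A sensory loss would have to span several modalities at ten weeks, which is unlikely.

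Transgenics might also simply be more fearful or immobile. That would tend to raise their initial freezing and their freezing in A, and neither is elevated.

These results would support the conclusion that young male Tg2576 mice are impaired at learning to discriminate similar contexts, despite preserved contextual fear acquisition and retention. Wild types learn to suppress freezing in the safe chamber, while transgenics continue to generalize. This is the expected behavioural signature of impaired pattern separation, at an age before plaque deposition, although assigning it to the dentate gyrus would require circuit-level evidence.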